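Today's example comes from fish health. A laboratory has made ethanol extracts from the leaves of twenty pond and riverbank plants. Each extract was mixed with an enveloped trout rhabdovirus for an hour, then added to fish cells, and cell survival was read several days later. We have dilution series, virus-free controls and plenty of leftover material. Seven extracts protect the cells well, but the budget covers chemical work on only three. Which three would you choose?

Choose the ones that protect better than their pheophorbide A content predicts. This chlorophyll breakdown product turns up in most alcoholic leaf extracts, and tens of nanograms per millilitre can inhibit enveloped viruses, even with dark incubation. A trace could explain your best result. You can't just reject everything containing it, because you would lose most of your good candidates too.

So first, quantify it in all twenty extracts by HPLC at 650 nm against an authentic standard.

Second, run the pure pigment with your trout virus, your cells and your lighting. Published potency is only a rough guide. Do three independent runs with up to twenty concentrations, crowded around the steep region, and fit P(c) = c^h / (EC50^h + c^h). P is fractional protection, EC50 is the concentration giving half protection, and h is the slope.

Third, and this is the heart of it, multiply each extract dose by its pigment mass fraction to get c. Subtract P(c) from measured protection. We call the remainder the excess.

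Which dose do you judge? Take the lowest strongly protective, non-toxic one within a dose-dependent response. If the prediction is near 100%, dilute, because nothing else can show above that ceiling. Watch those virus-free wells, since toxicity can pull protection below prediction and stimulated metabolism can push it past 100%.

Keep extracts with over 80% protection and a significant positive excess, allowing for error in both measurement and prediction. Assume about ten percentage points of noise until your controls give a better figure. Rank by excess, breaking ties by lower effective dose.

Finally, partition your three between ethyl acetate and water. Repeat the subtraction there and after fractionation, because the pigment concentrates. Use LC-MS to find features enriched in fractions with excess over inactive neighbours, then test pure candidates.

Remember that excess could still be tannins, related pigments or synergy, and this approach hasn't been shown to deliver new antivirals. Laboratories report mixed results, so check your own curve. If the pigment is inactive at your concentrations, correcting adds little.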